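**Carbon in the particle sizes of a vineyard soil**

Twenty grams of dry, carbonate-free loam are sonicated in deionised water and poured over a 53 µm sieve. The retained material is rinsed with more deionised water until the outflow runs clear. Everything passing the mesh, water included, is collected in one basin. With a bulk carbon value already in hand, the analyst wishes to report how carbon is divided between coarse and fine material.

Rinsing threatens a carbon budget when a heavy fraction has been separated in sodium iodide or sodium polytungstate. Diluting the salt around sodium-saturated particles mobilises organic matter, which leaves with the discarded washes. Those fractions are best dried unwashed and weighed with their salt.

This loam has met only deionised water. No sodium was added, and whatever was rinsed through the mesh remains in the basin. The ordinary procedure is therefore sound, and thorough rinsing is useful because it clears silt and clay from the coarse material.

Dry the sieve contents and evaporate the entire suspension at about 50 °C, continuing to constant mass. Weigh both fractions, grind them separately and measure their carbon concentrations. For each, calculate:

Pool C (g/kg soil) = fraction C (g/kg) × fraction mass (g) / 20 g.

Add the two pools and divide by bulk carbon to check recovery, which should be near 100%. Note in the report that the fine pool includes any water-soluble carbon. No reagent residue needs to be allowed for.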